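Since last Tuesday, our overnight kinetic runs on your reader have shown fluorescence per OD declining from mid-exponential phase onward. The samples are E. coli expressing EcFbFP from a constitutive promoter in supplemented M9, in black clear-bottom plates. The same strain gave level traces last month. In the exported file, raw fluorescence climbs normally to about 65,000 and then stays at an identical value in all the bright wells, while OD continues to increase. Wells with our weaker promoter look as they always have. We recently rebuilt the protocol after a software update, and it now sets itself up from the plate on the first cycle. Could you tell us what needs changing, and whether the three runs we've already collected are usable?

Your detector is saturating. An identical value near 65,000 is the top of the measurement range, so fluorescence appears to stop while OD rises, and the ratio falls. The rebuilt protocol is almost certainly setting the gain automatically on the first cycle, when the cultures are dim.

Switch to a fixed gain, ideally the value in last month's export, and check that the wavelengths and read position also match. If that value is lost, read a fully grown culture of your brightest strain in the same plate type and volume, and choose a gain giving about 40,000 to 45,000 counts. A twofold dilution series should then read proportionally after blank subtraction. If the weak promoter ends up too close to background, read at two gains each cycle.

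The three runs are partly usable. OD data and wells that never saturated are fine, as are the bright wells until they approach the ceiling. I'd cut those traces at about 60,000. Later values cannot be recovered, so repeat those samples if you need mid-exponential phase onward.

Each run probably chose a different gain, so check before pooling them. You can put them on a common scale using a shared unsaturated sample, such as the weaker promoter at matched OD, after subtracting blanks.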